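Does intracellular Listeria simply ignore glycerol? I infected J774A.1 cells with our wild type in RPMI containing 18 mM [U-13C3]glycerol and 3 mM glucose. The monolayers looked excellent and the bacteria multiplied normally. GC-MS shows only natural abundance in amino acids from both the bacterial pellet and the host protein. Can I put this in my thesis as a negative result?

Two unlabelled fractions are what you get when the tracer never makes it through the macrophage. In this cell line, as little as 2.5 mM glucose can abolish labelling from glycerol while the culture thrives. Inhibited uptake is the suspected cause, although the evidence is limited and the mechanism unmeasured. Describe your run as uninformative about bacterial glycerol use.

For the repeat, expand the cells with glucose as usual. When you infect, wash and move them to glucose-free RPMI plus 20 mM labelled glycerol and 2 mM glutamine. Leave glucose out of all subsequent media, including any gentamicin medium. Stop after roughly six hours, because prolonged withdrawal damages the cells. A parallel infection with glucose and tracer lets you check viability, bacterial counts and the suppression itself.

Measure both protein fractions again. Direct use should put bacterial alanine near a tenth in 13C excess, several times the host level. Look especially for triply labelled aspartate, since Listeria makes its own aspartate but can import alanine. Your conclusion will apply to glucose-deprived cells.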